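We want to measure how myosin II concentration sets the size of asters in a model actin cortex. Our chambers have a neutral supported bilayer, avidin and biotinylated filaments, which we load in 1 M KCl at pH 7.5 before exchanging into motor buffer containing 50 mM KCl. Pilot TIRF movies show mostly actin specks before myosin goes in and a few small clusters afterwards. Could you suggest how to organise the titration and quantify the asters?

Rebuild the starting cortex with 50 mM KCl in the loading buffer before you titrate anything. Those specks suggest that the motors have hardly any network to contract, so cluster size may mainly reflect a shortage of actin. Avidin is positive and recruits negative filaments by attraction. At 1 M that attraction is screened, and biotin seldom reaches its pocket despite its high affinity. Lowering the salt after washing out the filaments comes too late.

1. Saturate a bilayer carrying 0.1 mol% biotin-PEG lipid with avidin, then rinse.
2. Pipette in phalloidin-stabilised filaments, biotinylated on one monomer in six, through a cut tip. Keep actin at 10–100 nM, because clumps from concentrated additions could be mistaken for asters.
3. Make additions ten minutes apart until the signal plateaus, typically two to five in all. Wash with five to ten chamber volumes at 50 mM KCl.
4. Require a dense field of still lines in TIRF. Use widefield to see whether leftover specks are waving filaments. If actin hovers over gaps, check for residual high salt before adding more.
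5. Run unbiotinylated filaments in parallel. Electrostatic adhesion could resist the motors differently from biotin anchors, so change to neutravidin if many remain. It loads at either 50 mM or 1 M.
6. Film in complete motor buffer with ATP but no myosin to confirm retention. The loading guidance is largely qualitative, so this check and the control are your evidence that it suits your system.
7. Apply a twofold myosin dilution series to separate chambers with matched starting actin intensity. At a fixed time, segment asters with one threshold rule and report their area, integrated intensity and number per unit area. Treat each chamber as one replicate.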